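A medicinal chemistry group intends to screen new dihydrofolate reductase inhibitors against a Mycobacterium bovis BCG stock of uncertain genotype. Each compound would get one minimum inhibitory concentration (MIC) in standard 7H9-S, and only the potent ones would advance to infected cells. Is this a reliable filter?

Measure MICs unsupplemented, with 0.3 mM vitamin B12, and with B12 plus 1 mM methionine, including a strain with intact MetH methionine synthase.

An MIC reflects both strain and nutrients. In MetH-defective M. tuberculosis, B12 sharply increases sulfamethoxazole susceptibility, so plain broth can hide intracellular activity, while defective strains alone can exaggerate potency. These inhibitors also target folate metabolism, making a shift possible, though unestablished, in BCG.

Therefore, wherever drug-free wells grow, divide the unsupplemented MIC by the B12 MIC. If the ratio reaches four, report both, sequence metH, and keep the compound for macrophage testing.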